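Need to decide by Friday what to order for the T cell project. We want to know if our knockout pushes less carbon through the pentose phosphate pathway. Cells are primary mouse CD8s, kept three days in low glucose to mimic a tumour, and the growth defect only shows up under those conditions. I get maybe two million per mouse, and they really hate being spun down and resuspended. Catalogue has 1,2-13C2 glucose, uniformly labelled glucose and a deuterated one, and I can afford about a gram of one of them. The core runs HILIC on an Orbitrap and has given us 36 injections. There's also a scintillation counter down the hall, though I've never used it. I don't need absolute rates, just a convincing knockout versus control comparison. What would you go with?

Order the 1,2-13C2 glucose. Glycolysis gives M+2 lactate, while carbon returning through the oxidative pentose phosphate pathway gives M+1. Uniform labelling can't separate these, and deuterated glucose mainly suits NADPH questions.

- Use it from the start of the three days, at your usual low concentration with dialysed serum, avoiding a medium swap. Check that the growth defect persists.
- Run six mice per genotype, with one cell extract and one medium sample each, leaving twelve injections for a pilot, blanks and unlabelled controls.
- Harvest with one brief cold spin, then add cold 80% methanol.
- Compare lactate M+1/(M+1 plus M+2) after natural abundance correction, alongside lactate output per cell. Pentose phosphate M+1 adds support, since lactate misses carbon kept for nucleotides.

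Check that glucose remains at harvest, and top up with tracer if needed.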